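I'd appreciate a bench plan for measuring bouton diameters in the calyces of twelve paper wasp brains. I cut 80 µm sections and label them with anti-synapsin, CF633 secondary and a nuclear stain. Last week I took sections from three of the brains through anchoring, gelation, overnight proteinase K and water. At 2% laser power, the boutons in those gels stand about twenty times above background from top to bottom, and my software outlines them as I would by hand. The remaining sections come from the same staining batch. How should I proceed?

Carry on with your single staining round. When gelation, digestion and swelling leave prestained tissue too dim to measure, repeating both antibodies after digestion can help considerably. Your finished gels, however, already give strong, measurable boutons throughout their depth at low power. Another round would cost at least four days without addressing any shortage of signal.

1. Hold back one labeled section per wasp at its native size. It provides the reference for that animal's scale. In the sections to be embedded, photograph a few recognizable nuclei for the later distortion check.
2. Incubate overnight in Acryloyl-X at 0.1 mg/ml, which lets the gel retain the labeled proteins.
3. Let the gel set at 37 °C for 2–2.5 hours. Follow with proteinase K at 8 U/ml overnight at room temperature. Keep conditions the same as last week, since harsher digestion could cost you signal.
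4. Rinse in PBS and go directly to expansion, replacing the water six times at 15-minute intervals.
5. Acquire stacks with your established settings, confirming as you go that deep boutons remain as easy to outline as shallow ones.
6. Determine the scale separately for each specimen. This will have the greatest effect on your diameters. Measure ten nuclei of a single cell type in the gel and ten in the reference section, and take E as the expanded mean divided by the reference mean. Report each bouton diameter divided by E. Gels often swell closer to threefold than fourfold and differ from one another, so a nominal value would bias your sizes.
7. Match each previously photographed nucleus to its expanded image using a similarity transform. Map the leftover deformation with a B-spline transform, and treat measurements from visibly warped regions cautiously.

Finally, summarize diameters by wasp, since boutons from one brain are not independent replicates.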